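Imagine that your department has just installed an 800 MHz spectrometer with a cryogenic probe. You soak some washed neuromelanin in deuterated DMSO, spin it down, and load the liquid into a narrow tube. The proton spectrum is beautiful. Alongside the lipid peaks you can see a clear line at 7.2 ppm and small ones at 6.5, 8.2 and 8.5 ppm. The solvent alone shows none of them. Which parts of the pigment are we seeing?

This is the first DMSO that the powder has met, and an experienced spectroscopist would stop right there. Only about a twentieth of the pigment dissolves, so anything loosely riding on it gets a disproportionate share of the spectrum. Your expensive probe amplifies those passengers just as faithfully, and your blank never contained them.

So go back to the pellet. For each milligram, add 0.7 mL of fresh DMSO-d6 and stir very slowly for 48 hours. You can leave the sonicator off. Spin, then record the clear liquid with water suppression. Do that two or three times, measuring every extract alike. At 400 MHz you would need around 8,000 scans; here, let the signal-to-noise ratio at 5.1 ppm set the number. Expect the 7.2 ppm line to disappear while dolichol stays at 1.6, 2.0 and 5.1 ppm.

Now measure diffusion, again suppressing water. Start with a 200 ms diffusion time, 2 ms gradients and 32 strengths. If those three small lines travel faster than the 5.1 ppm signal, suspect contaminants. Then you may begin assigning.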